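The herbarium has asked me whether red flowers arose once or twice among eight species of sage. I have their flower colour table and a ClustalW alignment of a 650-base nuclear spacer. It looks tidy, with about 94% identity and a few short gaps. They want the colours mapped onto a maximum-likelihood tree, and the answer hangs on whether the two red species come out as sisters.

Counting origins depends on branching order, so that is what I must protect. An indel-aware likelihood is tempting, but ClustalW squeezes unrelated bases into shared columns even at this identity, and the model would explain them with false histories. That can cancel its entire topological advantage and leave it a few percent behind. I will infer the tree with gaps as missing data, then map the colours. The edge is small and uncertain, so if the indel model pairs the red species differently, I will report the question as open. For relative branch lengths, I would still favour modelling indels.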